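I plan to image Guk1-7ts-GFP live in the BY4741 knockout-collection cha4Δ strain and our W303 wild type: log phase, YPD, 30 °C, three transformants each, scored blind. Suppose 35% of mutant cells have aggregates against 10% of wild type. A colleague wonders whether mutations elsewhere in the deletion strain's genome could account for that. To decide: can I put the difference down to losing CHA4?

Comparing a collection knockout with a wild type works because the two are assumed to be identical apart from the deletion. That holds approximately for BY4741 and its derivatives, but W303 is a different background, separated from BY4741 by thousands of sequence variants.

The colleague's concern therefore applies on a much larger scale than an occasional secondary mutation. W303 typically carries a defective SSD1 allele, which affects translational regulation and stress tolerance, and the backgrounds also differ in auxotrophies and mitochondrial physiology. A marginally stable reporter is sensitive to just such differences, so they could plausibly produce a gap of 25 percentage points, or conceal part of a larger deletion effect. If the W303 is ade2, its fluorescent vacuolar pigment could also interfere with scoring. Three transformants do not help, because each inherits its parent's background.

The difference cannot be put down to losing CHA4, since deletion and background are completely confounded. The mutant should be compared with parental BY4741 carrying the same reporter, or CHA4 should be freshly deleted in W303. BY4741 near 10% would support a deletion effect, whereas a value near 35% would point to background. Rescue by restoring CHA4 would then exclude secondary mutations in the collection strain.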